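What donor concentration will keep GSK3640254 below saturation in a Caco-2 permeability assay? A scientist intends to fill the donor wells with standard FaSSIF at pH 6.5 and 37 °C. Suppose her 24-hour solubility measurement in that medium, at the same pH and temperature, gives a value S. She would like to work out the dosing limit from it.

A solubility reading arises when solid equilibrates with water and micelles, so S equals free plus micelle-bound drug in that particular fluid. Adding oleic acid roughly halves this drug's fasted value. That matters when predicting human absorption, where standard-media partition coefficients overpredict fasted exposure and understate the food effect, and media with oleic acid and cholesterol serve better.

These wells, though, contain standard FaSSIF itself. At donor concentration C, the saturation ratio is therefore C/S, and staying unsaturated requires C < S. Use the measured S and dose below it.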